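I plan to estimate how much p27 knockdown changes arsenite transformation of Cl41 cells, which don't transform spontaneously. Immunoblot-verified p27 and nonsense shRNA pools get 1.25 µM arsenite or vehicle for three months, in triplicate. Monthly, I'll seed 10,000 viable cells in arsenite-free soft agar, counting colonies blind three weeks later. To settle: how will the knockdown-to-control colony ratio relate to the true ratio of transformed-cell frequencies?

Let's follow one cell from flask to agar. For months it divides in low-dose arsenite, and without p27 it may cycle faster or survive better. Could that alone inflate our count? We seed 10,000 viable cells from either pool, so a general growth advantage drops out. If transformed cells preferentially expand in the flask, their frequency really has risen, although we can't equate that with more independent transformation events.

Now we detach, wash and plate our cell. Its remaining arsenite should largely leave over hours to a day or so, and acute stress signalling fades. Building a colony takes many divisions over three weeks, so a lingering stimulus is unlikely to carry it there. What we score is a heritable ability to grow unanchored.

Our cell does still lack p27, which helps enforce arrest in suspension. Could it form a colony without arsenite? The parental line doesn't, and our knockdown vehicle plates test this directly. More subtly, an already transformed cell might reach scoring size sooner. To fake a twofold effect, about half the control colonies would have to miss a threshold that nearly all knockdown colonies pass. After three weeks that seems unlikely unless sizes crowd the cutoff, which we can see on the same plates.

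So we should expect the colony ratio to approximate the true ratio of transformed-cell frequencies at each harvest, with shared plating losses cancelling. We subtract each pool's vehicle background and report absolute counts for any early month when control colonies are too scarce for a stable ratio.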